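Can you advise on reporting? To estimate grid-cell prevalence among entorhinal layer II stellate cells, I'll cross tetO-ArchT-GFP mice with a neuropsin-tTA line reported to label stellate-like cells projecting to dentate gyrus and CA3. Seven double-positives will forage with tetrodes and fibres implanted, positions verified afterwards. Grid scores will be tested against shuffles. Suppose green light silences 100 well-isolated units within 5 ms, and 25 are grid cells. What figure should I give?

Let's follow a stellate cell from the tissue into our fraction and see where it could drop out.

First it has to express ArchT. The line may label only some stellate cells, and could label some other cells too. Missing cells at random costs us nothing, but preferentially labelling one functional type would matter, and nothing here suggests that. Contamination would need to be substantial: if a tenth of tagged units were non-stellate and none were grid cells, the true figure would be 25 of 90, or 28%. We can check GFP against reelin and calbindin in the sections already being cut, and exclude tracks outside medial entorhinal layer II.

Next it has to fire, be isolated and be visibly silenced. Suppression within 5 ms strongly favours direct action, particularly since stellate cells communicate largely through inhibition. The bigger loss is cells that barely fire, because we can neither sort them nor show that they stopped. If a fifth of stellate cells were missed this way and none were grid cells, overall prevalence would be 20%. It would take half being missed to halve our estimate. Tetrodes cannot count those cells, so we should name the denominator as active cells.

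Finally, its map has to beat the shuffle. A widely spaced grid may show too few fields in the arena, while a 95th-percentile threshold admits roughly 5% of non-grid cells. These errors oppose each other, and chance alone would give about five passes, far short of 25.

We should report 25%, worded as "25 of 100 active, optogenetically tagged layer II stellate-like cells met the grid criterion", with a binomial 95% interval of roughly 17–34%. Alongside it we give the counts for each mouse, since clustering may widen that interval, plus the arena size and dorsoventral range. About one in four is a fair estimate for the population sampled.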